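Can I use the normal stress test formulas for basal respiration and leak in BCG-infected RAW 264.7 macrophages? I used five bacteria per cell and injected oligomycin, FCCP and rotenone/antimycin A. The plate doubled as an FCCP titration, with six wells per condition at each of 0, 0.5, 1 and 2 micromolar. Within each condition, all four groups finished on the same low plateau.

Yes, you can. The danger with heavily infected macrophages is that FCCP followed by rotenone/antimycin A sometimes elevates the closing plateau, so subtracting it makes basal respiration and leak too small or negative. You would then need the plateau from wells without FCCP.

Your zero-dose wells provide exactly that comparison, and they ended where the others did, so FCCP has not raised your background. Subtract each well's final minimum from its last baseline rate for basal respiration, and from its lowest oligomycin rate for leak.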